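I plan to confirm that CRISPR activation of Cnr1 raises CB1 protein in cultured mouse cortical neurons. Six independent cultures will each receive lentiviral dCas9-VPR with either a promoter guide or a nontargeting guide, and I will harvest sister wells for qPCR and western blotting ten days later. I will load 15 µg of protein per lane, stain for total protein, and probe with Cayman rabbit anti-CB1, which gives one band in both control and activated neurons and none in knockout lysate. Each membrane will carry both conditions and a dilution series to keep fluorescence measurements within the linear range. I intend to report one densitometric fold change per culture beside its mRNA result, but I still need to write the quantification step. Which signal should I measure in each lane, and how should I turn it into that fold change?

The antibody gives one band in both conditions and nothing in knockout lysate, so there is little doubt about which signal represents CB1. I might otherwise worry that extra receptor would collect as an immature, less glycosylated form, or aggregate higher up the lane, leaving a box around the usual band to miss part of the increase. But the activated neurons also show a single band, so I have no sign of a second population to count. Measuring the whole lane in the antibody channel would mostly add background.

The denominator could mislead me if it responded to VPR or to increased cannabinoid signaling, as a single housekeeping protein might. Total protein is much less vulnerable to that, and it corrects for uneven loading and transfer. Both conditions receive dCas9-VPR, so the general burden of the activator should be shared. Saturation could compress a large increase, but the dilution series will show whether both signals are in range, and having each pair on one membrane removes differences between blots from the comparison.

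Baseline CB1 will probably vary between cultures with their maturity and cell composition. That favors dividing each activated sample by its own control, which also gives me the right number to set beside the mRNA result from its sister wells. I expect the two to agree in direction, though not necessarily in size, since translation and receptor turnover lie between them.

I am confident that ordinary densitometry is right here. I will measure the integrated fluorescence of the single CB1 band, using the same size of box in every lane and subtracting local background. I will divide that by the background-corrected total protein signal from the same lane, taken over the same molecular weight range throughout. Each culture's fold change will be the normalized value for the promoter guide divided by that for its nontargeting partner. I will report all six beside their mRNA results and summarize them as a geometric mean, with a 95% confidence interval calculated from the six log ratios.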